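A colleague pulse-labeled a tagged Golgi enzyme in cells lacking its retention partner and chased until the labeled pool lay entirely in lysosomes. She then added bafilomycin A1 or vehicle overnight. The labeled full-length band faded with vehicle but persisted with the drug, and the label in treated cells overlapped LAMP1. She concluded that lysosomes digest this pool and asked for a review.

Most people would try bafilomycin and look for rescue, and here that is appropriate. Long treatment misleads when a protein has yet to leave the Golgi, because the drug can apparently hold it there and conceal its destination. That calls for blotting lysosomes isolated without bafilomycin, with and without protease inhibitors. Her labeled molecules, however, had reached lysosomes before dosing, so there was no delivery left to block. She should divide each labeled band by its intensity at dosing, compare drug with vehicle across replicates, and report her conclusion.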